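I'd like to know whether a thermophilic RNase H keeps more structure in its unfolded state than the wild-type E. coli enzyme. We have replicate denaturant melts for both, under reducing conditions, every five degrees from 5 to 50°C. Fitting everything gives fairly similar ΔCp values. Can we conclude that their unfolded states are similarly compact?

Each ΔG comes from assuming two states, which can fail in the cold. For the E. coli enzyme, apparent values plateau under 15°C even with reductant, lowering ΔCp and possibly hiding your difference.

Refit it from 15°C up with ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], where T is in kelvin and Ts and ΔHs describe the stability peak. Confirm that further trimming leaves ΔCp stable. The thermophile may behave differently, so keep its cold points if its warmer data predict them. Only then compare ΔCp, as indirect evidence of compactness.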